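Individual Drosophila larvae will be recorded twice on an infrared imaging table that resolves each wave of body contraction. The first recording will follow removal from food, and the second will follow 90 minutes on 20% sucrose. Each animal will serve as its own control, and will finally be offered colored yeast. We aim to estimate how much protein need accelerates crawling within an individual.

The interval between recordings is spent on 0.58 M sugar, which withdraws water and leaves larvae drinking around twice their normal amount. Pairing removes differences between individuals, but each individual still becomes thirsty and protein-deprived together. Even a correlation between acceleration and yeast eaten would not identify the cause.

We will therefore add a third recording before any yeast is offered. Larvae will be randomly assigned to 15 minutes on plain water or 15 more minutes on sucrose. A continuously fed group will follow the same schedule. Rinses will be short and timed, and the arena will have no standing water.

The primary contrast will be the change in speed from the second to the third recording, compared between the water and sucrose groups. A return to fed speed after water, which we expect, will be attributed to water balance. Any persisting excess will be reported as possibly nutritional.

Separate siblings will be used to measure drinking and to test whether complete food with 20% sucrose keeps yeast intake normal. Dehydration will be described as inferred, since body water is not measured.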